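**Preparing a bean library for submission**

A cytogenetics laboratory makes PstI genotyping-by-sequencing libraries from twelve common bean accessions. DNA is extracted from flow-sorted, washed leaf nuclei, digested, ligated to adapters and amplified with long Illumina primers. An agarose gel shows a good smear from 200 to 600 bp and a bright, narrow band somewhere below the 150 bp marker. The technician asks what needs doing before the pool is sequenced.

Treat the band as probable primer or adapter dimer and clean up the pool in the ordinary way.

A short band deserves a different reading when bean PstI libraries are made from total leaf DNA. There, a dominant product near 90 bp probably comes from mitochondrial DNA, apparently through partial annealing of the primers, and calls for a Triton X-100 wash and annealing at 72°C. These libraries, however, began with sorted, washed nuclei. The mitochondria were left behind before extraction, so further organelle depletion would gain nothing.

Run the pool on a preparative gel, excise about 200 to 500 bp and purify the slice. Examine the recovered DNA on a capillary instrument to confirm that the short band has gone, because adapter dimers cluster efficiently and waste reads. Repeat the cleanup if necessary, then quantify and submit.

In the next batch, carry a water blank through ligation and PCR. The same band in the blank supports a reagent origin. If it measures 125 to 130 bp, suspect amplified adapter dimer and titrate the adapter concentration downward.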